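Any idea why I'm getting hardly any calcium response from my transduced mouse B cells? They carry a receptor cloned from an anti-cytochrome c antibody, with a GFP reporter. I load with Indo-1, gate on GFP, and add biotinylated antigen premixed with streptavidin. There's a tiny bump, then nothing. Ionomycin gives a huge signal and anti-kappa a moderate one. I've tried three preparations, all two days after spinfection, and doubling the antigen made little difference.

My best bet is that too little correctly paired receptor is reaching the surface. GFP only reports transduction, and in primary B cells the introduced chains can pair with endogenous ones and lose specificity. Anti-kappa also triggers the endogenous receptors, so that response doesn't validate yours.

The quickest test is to stain on ice with about 100 nM biotinylated cytochrome c, wash, add fluorescent streptavidin and plot against GFP. Include empty vector cells, plus capture beads coated with the original antibody as a positive control. Try fluorescent premixed complexes too, since a weak receptor may lose monomer during washing.

If the beads stain but the cells barely do, work on expression. Confirm that the heavy chain is the membrane form, wait until day three or four, and gate on the brightest GFP cells. Both chains should ideally be in one 2A construct.

If neither stains, suspect the antigen. Cytochrome c is rich in lysines, so heavy biotinylation can mask the epitope. Aim for about one biotin per molecule, remove free biotin thoroughly, and check that the species matches the antibody's specificity.

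If the cells stain well, the likely problem is crosslinking. Excess streptavidin leaves mostly monovalent complexes, while excess antigen competes as free monomer, and doubling the dose of the mix fixes neither. Try antigen to streptavidin molar ratios of 2:1 and 4:1 at 1, 10 and 100 nM streptavidin. A 4:1 ratio is roughly equal masses. You can also coat cells with antigen, wash, and add streptavidin during acquisition.

The activation used for transduction may be blunting responses as well, particularly if it included anti-IgM. Wash out the stimulus, rest overnight in BAFF, and run at 37°C in calcium-containing buffer. Your ionomycin response shows that dye loading is fine.

If the signal stays small, put the construct into a BCR-negative line that retains CD79, where you can test it without competing chains.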